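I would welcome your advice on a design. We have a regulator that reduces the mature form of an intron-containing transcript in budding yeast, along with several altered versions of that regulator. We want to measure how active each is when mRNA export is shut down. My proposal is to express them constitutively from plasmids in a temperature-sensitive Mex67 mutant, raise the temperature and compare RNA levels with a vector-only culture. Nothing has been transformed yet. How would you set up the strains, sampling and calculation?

Begin by making sure that your vector-only culture will have something left to measure. Shutting down export exposes retained transcripts to the nuclear exosome, which can remove most of the mature RNA without help from your regulator. All your versions could then give similarly low readings, however different their activities.

I would use mex67-5 rrp6Δ, since losing the Rrp6 nuclease can stabilise that RNA. Introduce every construct and the vector, and carry wild type, mex67-5 and rrp6Δ as controls. Grow under selection at 25°C, sample in early log phase, and put half of each culture at 37°C.

Before the full experiment, collect vector-only cells after 15, 30, 60 and 120 minutes. An hour is plausible, but let these samples decide. Harvest too soon and you measure RNA exported before the block, of which about 2^(−t/h) remains at time t for half-life h. Harvest hours later and the spliced signal may collapse despite the deletion. If yours is a ribosomal protein gene, allow for a temporary dip from heat as well. Use the first time that combines little old RNA with enough signal to quantify a severalfold reduction.

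Determine precursor and mature RNA individually against a stable standard such as SCR1, keeping any PCR quantitative. Degradation changes both, so do not read their ratio as splicing efficiency. For normalised mature RNA S, repression equals 1 − S(construct)/S(vector), with strain, temperature and time held equal. Compare that with the preshift figure, since your proteins were active beforehand.

This advice rests on little direct evidence, and it has not worked consistently across labs. Test whether removing RRP6 lifts the blocked control and whether your unaltered regulator pushes it back down. Also verify nuclear retention in the double mutant by in situ hybridisation. You can dispense with the deletion if the block alone leaves abundant target. If the control remains barely detectable even without Rrp6, consider another nuclease such as Rat1, and do not call any version inactive.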